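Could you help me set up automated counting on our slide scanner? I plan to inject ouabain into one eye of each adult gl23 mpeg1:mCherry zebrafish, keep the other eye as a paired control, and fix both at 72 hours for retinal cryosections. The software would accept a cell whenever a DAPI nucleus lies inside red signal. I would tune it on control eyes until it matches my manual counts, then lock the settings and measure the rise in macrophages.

Change the acceptance rule first. This early after ouabain, mCherry can miss macrophage-like cells even though it marks all L-plastin⁺ leukocytes in control retina. Your software would pass its tuning yet could drop cells from injured eyes only, which pairing cannot cancel. Nobody has established how many go missing, or why.

Add an L-plastin stain in a separate channel, and have the scanner accept every nucleus enclosed by that signal, red or not. Check the detections by eye in both groups. Export the totals as leukocytes, and say "macrophages" only where morphology or a second marker like mfap4 backs you up.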